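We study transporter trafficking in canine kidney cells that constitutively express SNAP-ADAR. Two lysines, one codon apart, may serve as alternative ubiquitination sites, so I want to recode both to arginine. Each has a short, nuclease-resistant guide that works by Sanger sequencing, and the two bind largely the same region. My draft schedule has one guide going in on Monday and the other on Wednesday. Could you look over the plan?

Give both guides on Monday, in the same mix, at their validated doses. Separating them would help if one blocked the other, but short stabilized guides appear to depart once they have edited. Your schedule also risks letting the first edit fade while the second builds up.

Support for this is slim and comes from another cell type, so include wells pairing each guide with a non-overlapping, enzyme-recruiting guide at an equal total dose. Capture residual guides with complementary DNA before reverse transcription, then calculate G/(A+G) from the peak heights at each lysine codon.

If editing falls below its usual level with either kind of partner, enzyme or delivery is probably limiting, and you should titrate the dose. Return to your staggered schedule only if the overlapping pair alone suffers.

For the trafficking assay, repeat the combined transfection at 48 hours and measure at about 72 hours, adjusting for transporter turnover. Because either lysine might suffice for ubiquitination, sequence individual amplicons to learn how many transcripts carry both changes.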